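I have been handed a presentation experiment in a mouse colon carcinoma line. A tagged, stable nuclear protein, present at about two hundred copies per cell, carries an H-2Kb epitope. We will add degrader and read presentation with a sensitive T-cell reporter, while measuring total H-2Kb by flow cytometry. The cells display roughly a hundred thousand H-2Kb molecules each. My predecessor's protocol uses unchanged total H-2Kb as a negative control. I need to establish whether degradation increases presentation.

My first question is whether the total could move for the same reason as the epitope. That can happen when a degrader rapidly destroys an abundant, stable protein with a strong binder. Peptide supply appears to limit surface class I, so the burst can add complexes, and demanding a flat total would reject a real effect.

Here I have two hundred copies. Even if every one yielded a surface complex, they would add only 0.2% to the total, and real processing is far less efficient. T cells can detect very few complexes, but my total stain could never resolve that addition. I can keep the inherited control.

1. I will apply degrader and vehicle to expressing and parental cells, sampling from 30 minutes to a day. Presentation may peak within a few hours, so an overnight sample alone could miss it.
2. I will confirm loss of the protein with an assay sensitive enough for its abundance. Cells expressing the untagged version should show no change in either protein or presentation.
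3. At each time, I will wash and lightly fix cells before adding the reporter, so that processing does not continue during the readout.
4. I will subtract the response to matching antigen-free cells and compare degrader with vehicle across independent cultures. A peptide titration will show whether the reporter is within its responsive range.
5. I will stain unfixed aliquots for total H-2Kb with an allotype-specific antibody, expecting it to stay flat within replicate variation.

If the reporter response rises while the total holds steady and the control lines do not respond, I will conclude that degradation increased presentation. If the total rises appreciably, this protein's peptides cannot account for it. I would then use the parental cells to distinguish an antigen-independent drug effect from a consequence of losing the target.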